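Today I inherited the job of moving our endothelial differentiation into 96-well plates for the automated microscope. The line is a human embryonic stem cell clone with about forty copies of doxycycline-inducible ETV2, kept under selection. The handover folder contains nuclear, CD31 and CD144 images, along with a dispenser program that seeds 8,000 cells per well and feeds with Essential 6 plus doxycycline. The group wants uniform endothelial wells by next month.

Before I touch the imaging settings, I need to change what the dispenser delivers. Essential 6 looks reasonable because it lacks pluripotency factors, but it contains insulin, which lowers purity during ETV2 induction. Borrowing LaSR could leave only a third of the cells endothelial, whereas plain DMEM/F12 should give over nine-tenths. A microscope will see that difference just as a cytometer would.

The seeding also needs changing. At 0.32 cm² per well, we are plating only 25,000 cells/cm². Numbers will drop without supplements, so there is no point in leaving room to grow.

My plan is as follows.

1. I will dispense single cells onto Matrigel in mTeSR with ROCK inhibitor at 32,000, 64,000 and 96,000 per well. That spans 100,000–300,000 cells/cm² and should give near confluence overnight.
2. I will then switch to DMEM/F12 with 1 µg/mL doxycycline and nothing else for three days, tolerating the losses.
3. On day 3, I will stain spare wells and calculate the double-positive fraction and yield per input cell, verifying the image counts by flow. I want even cobblestones, since colony-like clumps mean incomplete conversion.
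4. I will move the remaining cells onto collagen IV at about 30,000 cells/cm², in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is fine by then. I can budget for roughly four endothelial cells per starting cell by day 5.
5. I will confirm acetylated LDL uptake, cord formation and ICAM1 induction by TNF-α.

This advice rests on few lines, and other labs report mixed outcomes, so my first plate will include Essential 6 wells at matching densities. Anyone reusing these notes should run that check too. If purity disappoints, I will revisit medium and density before suspecting silencing.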